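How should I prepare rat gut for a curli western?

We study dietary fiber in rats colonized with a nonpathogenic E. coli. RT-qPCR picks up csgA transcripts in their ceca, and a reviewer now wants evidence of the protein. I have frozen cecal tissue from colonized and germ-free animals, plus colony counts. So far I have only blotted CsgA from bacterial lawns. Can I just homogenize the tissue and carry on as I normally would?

That could give you an empty lane even with curli present. A lawn usually needs only one formic acid treatment, but fibers within gut samples can withstand it and never leave the well. Use three.

Cryogrind the cecum, boil 50 mg for 10 minutes in 500 µL of SDS sample buffer, spin hard, and wash the insoluble fraction twice in water. Mix it with 500 µL of 90% formic acid inside a fume hood. Freeze everything at −80°C for an hour, then dry for 24 hours in a lyophilizer built for acids. **Repeat the acid, freezing and drying twice more.** Finish in 50 µL of sample buffer, spin, and load 20 µL directly, unheated.

Blot the complete gel, including its wells. You're after monomer (15–17 kDa) and dimer. Staining restricted to the well, and missing from identically processed germ-free tissue, suggests you need further treatments. Weigh wholly blank lanes against your counts.

This is an extrapolation from limited mouse Salmonella work, so verify on matched aliquots that bands emerge across zero, one and three treatments.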